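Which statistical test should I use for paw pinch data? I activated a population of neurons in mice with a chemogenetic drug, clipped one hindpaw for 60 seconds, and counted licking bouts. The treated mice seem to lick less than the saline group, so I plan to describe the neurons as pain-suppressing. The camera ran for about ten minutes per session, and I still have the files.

Rescore those files before choosing a test. Licking can drop because the pinch hurts less, but it can also drop when a mouse responds so strongly that it spends its time shaking the paw. No test on your counts can separate those cases.

Log the onset and offset of all shaking and licking, and report duration and bout number for each. Give shaking time the same standing as licking. Then score a fixed stretch after the clip came off, starting with five minutes and confirming that controls recover sooner. Sensitized mice can go on licking for minutes, while controls soon quit.

Extra shaking plus persistent licking afterward would mean your neurons heighten the response. "Pain-suppressing" requires a decline with no substitute behavior, including escape attempts, and normal movement in an open field. Also check the footage between dosing and clipping, in case activation alone provokes either behavior.

That shaking crowds out licking has not been tested directly, so examine each mouse's bout timeline and confirm the direction with another sustained stimulus, such as mustard oil.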